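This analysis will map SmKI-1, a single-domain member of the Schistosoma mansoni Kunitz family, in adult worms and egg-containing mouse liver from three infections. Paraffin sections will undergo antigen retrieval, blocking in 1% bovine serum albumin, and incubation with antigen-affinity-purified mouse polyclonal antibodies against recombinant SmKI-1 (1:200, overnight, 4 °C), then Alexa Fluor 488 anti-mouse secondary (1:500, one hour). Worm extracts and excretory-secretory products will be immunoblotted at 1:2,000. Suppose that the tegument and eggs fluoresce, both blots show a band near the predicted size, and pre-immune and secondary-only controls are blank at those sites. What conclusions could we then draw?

I picture a worm leaving the blood, being washed and then entering fixative or culture medium. Once it is fixed, its proteins are held in place, and eggs fixed within liver have little opportunity to change. A worm used for secretions has a longer wait, during which it regurgitates, renews its surface and may start to leak if injured. Could damage supply the whole band? That would take appreciable deterioration or a very abundant protein. In a short collection from intact, active worms, I think ordinary release is likelier, especially for a protein already in the tegument, although I cannot separate secretion from surface shedding.

Next I follow the protein through retrieval and its night with the antibodies. Might another Kunitz protein bind them instead? Affinity purification would retain antibodies to shared epitopes, and blank controls would not expose those. However, the family resemblance lies largely in the cysteines and structural core, while much of the exposed surface varies. A relative would need considerable surface similarity and abundance to dominate the signal. Larger, multidomain relatives would also run higher on the blot. A close relative of similar size remains possible, but nothing here points to one, and a shared fold alone is weak grounds for rejecting the assignment.

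Finally, an egg sits in a granuloma bathed in mouse immunoglobulin, which the anti-mouse secondary could detect. That would also light up the secondary-only sections, and these are blank at the relevant sites, so I can dismiss it.

I would conclude that SmKI-1 is very likely present in the adult tegument and in or around tissue eggs, and that adults release it in culture. This fits a role at the host interface. It does not establish which cells make the protein, whether it is exposed on the living surface, or whether it inhibits host proteases during infection.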